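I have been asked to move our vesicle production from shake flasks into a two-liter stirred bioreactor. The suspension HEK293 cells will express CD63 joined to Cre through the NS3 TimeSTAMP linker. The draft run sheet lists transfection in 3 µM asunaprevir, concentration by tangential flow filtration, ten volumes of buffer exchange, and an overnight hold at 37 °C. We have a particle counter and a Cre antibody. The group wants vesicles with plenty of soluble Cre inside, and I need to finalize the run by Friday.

The line I most need to change is the drug addition. The sheet assumes that the protease will restart after buffer exchange, but vesicles made under asunaprevir stay almost entirely uncleaved through washing and days of warming. Retained drug might be responsible, although that is unproven. Even drug-free vesicles stop gaining free Cre once isolated, so I cannot count on more filtration to help.

Will I lose Cre to early cutting? I will lose some, but cleavage seems slow enough for part of the fusion to be sorted first. My run will therefore go as follows.

1. I will keep asunaprevir out of the reactor and every buffer, and harvest about 48 hours after transfection.
2. I will grow one side flask in 3 µM drug as an uncleaved reference, and another expressing unanchored Cre to reveal passive loading.
3. I will delete the overnight hold and freeze the purified product.
4. I will blot lysates and equal particle numbers, looking for Cre near 38 kDa and fusion near 100 kDa. I will record free/(free + fusion), but judge the run by free Cre per particle.
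5. I will digest samples with protease, with and without detergent. Luminal Cre should survive only while the membrane is intact.

The evidence comes from representative blots of one anchor and cargo, so I will also compare aliquots after 0 and 24 hours at 37 °C. Unless they differ, poor cleavage means a new run. For that I would consider a Synechocystis DnaB mini-intein carrying C1A and S155D, which tends to load more free Cre.

Delivery needs its own test, since it is established only for the intein design with chloroquine. I would titrate around 50 µM, watch viability, include fusogen-bearing Cre vesicles as a positive control, and read reporter cells at 48 hours.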